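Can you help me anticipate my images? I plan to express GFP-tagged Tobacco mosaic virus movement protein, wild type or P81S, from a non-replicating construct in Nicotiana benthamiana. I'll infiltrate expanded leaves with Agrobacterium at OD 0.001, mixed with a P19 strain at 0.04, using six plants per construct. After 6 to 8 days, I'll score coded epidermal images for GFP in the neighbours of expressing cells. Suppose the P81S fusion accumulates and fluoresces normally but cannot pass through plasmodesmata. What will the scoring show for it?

P81S should score at or near zero for spread. You will see mostly single fluorescent epidermal cells, each with its jigsaw outline surrounded by dark neighbours. Wild type should instead give many small groups, with a bright source cell and fainter GFP, often as dots along the walls, extending into one or more rings of surrounding cells.

At OD 0.001, Agrobacterium transforms only scattered cells, so most sites begin as one expressing cell among untransformed ones. The construct cannot replicate and spread as an infection, and pavement cells in an expanded leaf have essentially stopped dividing, so that cell will not become a fluorescent clone over 6 to 8 days. The more abundant P19 strain carries no GFP. It sustains expression by suppressing silencing, but supplies no movement function. Since the P81S fusion accumulates and fluoresces normally, its source cells should be easy to find, and their dark neighbours will reflect its failure to move.

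Occasionally two adjacent cells will be transformed independently and be scored as spread. As a rough illustration, if one cell in a hundred expresses the construct and each has six neighbours, about 6% of expressing cells will have a fluorescent neighbour by chance. These will usually be pairs, without the graded halo of real movement, and the same small background applies to wild type. It is too little to blur the contrast at this dilution. Signal in the wall shared with a source cell belongs to that cell, so count a neighbour as positive when GFP appears inside it or on its other walls.

Summarise the percentage of sites showing spread and the number of cells per site for each of the six plants. For P81S, expect a percentage at that low background and a median of one cell per site.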